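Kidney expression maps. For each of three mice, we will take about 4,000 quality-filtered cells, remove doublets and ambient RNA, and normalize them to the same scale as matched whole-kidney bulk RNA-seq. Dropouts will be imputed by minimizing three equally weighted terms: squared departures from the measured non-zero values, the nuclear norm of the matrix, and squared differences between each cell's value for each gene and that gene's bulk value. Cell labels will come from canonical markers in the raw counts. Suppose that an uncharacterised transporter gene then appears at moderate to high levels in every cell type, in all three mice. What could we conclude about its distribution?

I'll picture myself as a podocyte that never expresses this transporter, while the abundant proximal tubule cells make plenty. During dissociation I might become stressed or pick up their spilled RNA. But stress is unlikely to induce one transporter strongly in every cell type, and ambient correction should leave only traces. I probably reach the count matrix as a true zero.

Then I am imputed. The first term protects only non-zero measurements, so nothing defends my zero. The third penalises my own distance from the bulk value, whereas constraining the average across cells would have let me stay silent. The nuclear norm offers little resistance, since a profile shared by all cells is only rank one. I therefore end up near the whole-kidney level, and even measured values get pulled roughly halfway there. That is enough to create the entire pattern in every mouse, while my raw-count label remains correct.

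I could conclude nothing about the gene's distribution from this map, because a transporter confined to one abundant segment would also look ubiquitous. I would compare unimputed counts summed by cell type for each mouse, apply any bulk constraint only to the average across cells, and confirm the location by in situ hybridisation.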